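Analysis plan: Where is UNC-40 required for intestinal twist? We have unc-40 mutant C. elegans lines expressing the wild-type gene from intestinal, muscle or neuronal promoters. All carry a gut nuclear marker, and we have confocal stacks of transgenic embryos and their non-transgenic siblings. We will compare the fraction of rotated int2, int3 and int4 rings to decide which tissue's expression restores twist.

A quick comparison of nuclear positions could assign rescue to the wrong tissue or miss it entirely. Unrotated cells can hold their nuclei dorsally and ventrally, so even unrescued mutants may look nearly normal. The error rate for each line is unknown, so we will collect new images.

All lines will carry contrasting intestinal and general membrane labels. We will follow embryos at roughly eight-minute intervals from before rotation and score transverse views at 395–440 minutes, confirming that window in wild type. The ventral neurons and the hypodermis between the dorsal muscles will define the midlines.

The primary outcome, per ring, will be displacement of both cell boundaries in the same rotational direction, producing a dorsal and a ventral cell. Boundaries remaining at the midlines, or one shifted edge, will not qualify. Only clockwise turns, viewed from the anterior, will count towards rescue, since mutant int2 sometimes turns backwards. Second rings containing three or four cells will be tabulated separately.

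Before comparing promoters, we will require that non-transgenic siblings show almost complete int3 and int4 failure.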